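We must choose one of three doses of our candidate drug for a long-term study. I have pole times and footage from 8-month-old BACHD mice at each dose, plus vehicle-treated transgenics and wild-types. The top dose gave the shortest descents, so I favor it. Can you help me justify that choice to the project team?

First compare your two vehicle groups with a two-sided test, since the direction depends on model, age and task, and reports conflict. Rotarod-impaired mice sometimes descend faster than normal, notably young N171-82Q mice and BACHD mice between 2 and 12 months. If yours do, the top dose may be exaggerating the abnormality.

Score the footage for sliding and falling, then rank doses by how far they bring both errors and times toward wild-type levels, even if that means slower descents. Confirm the choice with rotarod performance or beam slips before committing.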